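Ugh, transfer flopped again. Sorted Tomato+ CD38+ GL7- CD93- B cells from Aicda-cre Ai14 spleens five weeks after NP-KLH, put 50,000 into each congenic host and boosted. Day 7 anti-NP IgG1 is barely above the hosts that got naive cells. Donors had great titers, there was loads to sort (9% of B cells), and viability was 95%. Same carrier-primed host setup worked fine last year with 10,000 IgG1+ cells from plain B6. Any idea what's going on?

My bet is that you transferred far fewer NP-specific IgG1 memory cells than last year. That 9% is much too high to be NP-KLH memory. Aicda-cre with Ai14 records a lifetime of AID expression, which can include low levels during B cell development, so the gate is probably mostly labeled naive cells and unrelated IgM+ cells. Your CD93- gate removes transitional cells but keeps their labeled naive descendants. If, say, 2% were IgG1+, your 50,000 contained just 1,000, a tenth of your old dose. Donor titers come from plasma cells and don't tell you what was in the tube.

Here is what I'd do, in order:

1. Stain one immunized donor and an unimmunized littermate with your sort panel plus IgG1, IgD, IgM, CD23 and NP-APC (NP-PE overlaps badly with Tomato). Similar Tomato frequencies, with very few NP+ IgG1+ cells per 50,000, would confirm dilution. Developmental labeling isn't substantial in every line, so check T2 transitional cells (CD93+ IgM-high CD23+). If their labeling approaches your 9%, development could explain most of the gate.
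2. Check T cells and myeloid cells in the same samples. Broad labeling suggests early embryonic recombination, in which case screen donors by bleeding them first.
3. Repeat with 10,000 Tomato+ IgG1+ CD38+ GL7- cells per host, pooling donors and depleting IgD+ cells first to shorten the sort. Keep last year's boost, include naive and B6 IgG1+ control groups, and bleed on days 7 and 14.

If the B6 cells work but matched reporter cells don't, check the donor genotype. The common Aicda-cre knock-in disrupts AID, so heterozygotes can have somewhat reduced switching and affinity maturation. Homozygotes can't switch, though good IgG1 titers would exclude that. Matching the groups by NP+ IgG1+ number should make up for a modest shortfall. If both groups fail, suspect the carrier priming or boost conjugate and use a fresh batch.

At takedown, count congenic donor cells in the spleen. Selective loss of reporter cells would raise the possibility of rejection, from Tomato or an incompletely backcrossed background.

If you only need IgG1 recall, plain B6 donors remain the easy fallback. If you want IgM memory too, separately transfer NP-binding IgM+ Tomato+ cells that express CD73, CD80 or PD-L2, accepting the loss of marker-negative memory. Follow them for two to three weeks, since many re-enter germinal centers before producing much IgG1.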